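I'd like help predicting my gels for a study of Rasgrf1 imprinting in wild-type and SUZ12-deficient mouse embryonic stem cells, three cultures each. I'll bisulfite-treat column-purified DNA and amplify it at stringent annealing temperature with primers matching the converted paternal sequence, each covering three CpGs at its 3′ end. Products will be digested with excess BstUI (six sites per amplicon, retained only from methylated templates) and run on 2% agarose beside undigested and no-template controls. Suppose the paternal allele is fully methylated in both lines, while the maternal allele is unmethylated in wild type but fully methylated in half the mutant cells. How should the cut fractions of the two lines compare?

The three CpGs at each primer's 3′ end decide this result. The paternal allele is methylated, so primers matching its converted sequence are methylation-specific. Unmethylated copies read TpG at those positions, leaving each primer with three mismatches where extension begins. At stringent annealing temperature, they will barely amplify.

With unbiased amplification, you would expect about 50% cutting in wild type and 75% in the mutant. Here, wild-type product will come from paternal copies alone, and mutant product from paternal plus methylated maternal copies. All of these retain their BstUI sites, so both lines will show essentially complete cutting, with the same fragments. The mutant has 1.5 times as much amplifiable template, but that won't change the cut fraction or show reliably in endpoint yield. Your controls would look normal, and you would miss a real gain of methylation.

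Redesign the primers against converted, CpG-free flanks, and check them on known mixtures of methylated and unmethylated DNA. You should then see roughly half versus three-quarters cut.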